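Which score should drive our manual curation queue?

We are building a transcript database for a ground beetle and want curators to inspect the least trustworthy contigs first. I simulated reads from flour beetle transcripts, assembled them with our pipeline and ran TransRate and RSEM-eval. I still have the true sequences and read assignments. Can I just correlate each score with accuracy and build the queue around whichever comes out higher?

Run that comparison twice, with and without the bottom-scored contigs, because the winner can change.

These tools divide multimapping reads probabilistically. When a good contig lies within a longer one, it can end up with no reads and a terrible score. That is a fair verdict on its redundancy, but your accuracy measure does not see redundancy. One correlation mixes that verdict with how well the tool grades everything else. Those contigs would also land at the front of your queue.

1. Pair contigs with true transcripts by reciprocal best alignment. Count the leftovers separately, as they are not necessarily wrong.

2. Work out F = 2PR/(P + R), using P = correct bases/contig length and R = correct bases/transcript length.

3. Plot both scores against F and look for a low stripe stretching into high accuracy.

4. Flag TransRate's minimum value. For RSEM-eval, start with impact scores at or below zero and check that cutoff against assigned reads. Clamp negatives only in the plots.

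5. Confirm that the accurate flagged contigs have almost no reads and sit inside others. You may find real misassemblies in the stripe too.

6. Get both Spearman correlations for all matched contigs, giving ties average ranks.

7. Drop anything either tool flagged and get both again, so the tools face identical rows.

8. Show the analyses side by side with contig counts, correlations and differences. For intervals on the differences, resample contigs, keeping each one's scores and accuracy together. Include your flagging rules and each tool's flagged count.

If the same tool leads twice, use it. Otherwise, tell your curators that the ranking hinges on bottom-scored contigs. Don't quote only the filtered figures, since the scores under test chose those rows. A sparse stripe should change little. Evidence that either tool is generally better is thin, so repeat this if you switch assemblers.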